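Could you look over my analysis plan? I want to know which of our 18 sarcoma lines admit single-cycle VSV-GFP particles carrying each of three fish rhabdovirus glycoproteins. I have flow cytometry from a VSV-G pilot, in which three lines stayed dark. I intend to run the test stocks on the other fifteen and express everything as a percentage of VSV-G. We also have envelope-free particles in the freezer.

Run all 18. The three dark lines may lack only VSV-G-mediated entry, and a fish glycoprotein could still infect them efficiently. If any envelope reproducibly exceeds dose-matched envelope-free particles, the shared core works in that line, so keep it. If none does, call the line unresolved.

Skip the percentage of VSV-G too, because tenfold weaker control entry makes a score tenfold too high. Instead, compare each stock's background-corrected titre with its own titre on one susceptible reference line, using unsaturated doses, and display VSV-G as a fourth envelope.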